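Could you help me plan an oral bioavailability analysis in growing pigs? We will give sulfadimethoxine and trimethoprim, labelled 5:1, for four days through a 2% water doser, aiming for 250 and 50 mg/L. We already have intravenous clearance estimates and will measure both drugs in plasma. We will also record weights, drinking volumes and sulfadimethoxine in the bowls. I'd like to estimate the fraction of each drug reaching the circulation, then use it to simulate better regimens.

Add trimethoprim to the bowl assays before fitting anything. Bioavailability is F = clearance × AUC / ingested dose, where AUC is the total area under the plasma curve for that dose. If you infer trimethoprim from the label and only a tenth arrives, F comes out ten times too low. You would blame the pig for drug it never drank. Losses that large or larger can occur while sulfadimethoxine is on target, even from fresh, homogeneous stock containing organic diluent.

Here is how to get a dependable denominator.

1. Divide your targets by 0.02. The stock needs 12.5 g/L sulfadimethoxine and 2.5 g/L trimethoprim, making precipitation a concern. Don't model delivery from published solubility, because it can fall below that prediction.
2. Test this mixture over a complete renewal interval, using the piggery's water and temperatures.
3. Measure both compounds in the reservoir and several bowls before every refill and roughly 1, 4, 8 and 12 hours later. Start with a pilot run.
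4. Plot measured concentration divided by target. Both curves may lag while the pipes fill. One that stays down alone shows selective loss, which the reservoir samples help locate. In that case, change formulation or dilute the stock and raise the doser setting, then repeat the assays.
5. Build each drug's input from bowl concentration (mg/L) × water drunk (L/kg) per interval, summing for daily and total doses. Without trimethoprim assays, its dose and F are "not determined". Put the nominal dose in a footnote warning of possibly much lower delivery.
6. Look for deposits each day, flush after dosing and continue sampling the bowls. Trimethoprim may persist for three days or more, and continued intake could resemble slow elimination.

Then combine these inputs with your plasma data and run the simulations. The evidence for large losses covers little beyond one product and installation, so only your own assays can say how much your system loses.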